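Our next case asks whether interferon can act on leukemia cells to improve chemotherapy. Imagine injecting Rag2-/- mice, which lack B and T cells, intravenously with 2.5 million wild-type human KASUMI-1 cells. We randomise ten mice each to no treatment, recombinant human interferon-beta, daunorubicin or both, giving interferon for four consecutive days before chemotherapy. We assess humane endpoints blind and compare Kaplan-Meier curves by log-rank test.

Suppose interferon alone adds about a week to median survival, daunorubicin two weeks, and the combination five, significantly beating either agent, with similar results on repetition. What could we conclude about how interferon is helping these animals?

The natural reading is that interferon acts on the leukemia cells, restraining them modestly by itself and improving the response to daunorubicin. We can exclude help from B and T cells, since these mice have neither.

They do retain natural killer cells and macrophages, so we might wonder whether interferon is stimulating the host instead. For that, human interferon-beta would have to signal effectively through mouse receptors. Type I interferons are strongly species-restricted, however, and the human protein is far less active on mouse cells than on human ones. The graft carries the fully responsive receptors, and weak host signalling during a four-day course is an unlikely source of three extra weeks beyond daunorubicin alone.

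Five weeks exceeds the three we get by adding the separate gains, which fits sensitisation, although survival medians do not establish formal synergy or the pathway involved. We can reasonably conclude that interferon helps chiefly by acting directly on the human leukemia cells, making chemotherapy more effective without requiring adaptive immunity.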